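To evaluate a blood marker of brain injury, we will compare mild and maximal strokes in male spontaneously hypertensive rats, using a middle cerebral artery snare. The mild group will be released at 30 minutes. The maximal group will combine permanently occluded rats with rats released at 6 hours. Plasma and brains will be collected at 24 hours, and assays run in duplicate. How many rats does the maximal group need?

Review. The count depends on whether "reversed late" and "never reversed" are one population. Pooling them assumes that damage stops at the unreversed level. But undoing an insult may carry a cost of its own, which appears only well after the benefit has gone.

If reflow adds injury here, your maximal group will contain two different means. Its spread will be inflated, a calculation based on permanent occlusion will give too few rats, and a marker that faithfully tracks damage could look erratic.

Permanent occlusion need not be maximal. Although release at 2 to 4 hours gives about the same 24-hour volume in these rats, release at 6 hours can give half as much again. Not every laboratory finds this, so separate the groups and pilot both. Start with a late-release standard deviation of 45 mm³. For 80 percent power at a two-sided 5 percent level, use 16 × (SD / difference)² + 1, which gives 14 per group for a 50 mm³ difference, before exclusions. Then recalculate with your pilot's spread, for the marker as well as for volume.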